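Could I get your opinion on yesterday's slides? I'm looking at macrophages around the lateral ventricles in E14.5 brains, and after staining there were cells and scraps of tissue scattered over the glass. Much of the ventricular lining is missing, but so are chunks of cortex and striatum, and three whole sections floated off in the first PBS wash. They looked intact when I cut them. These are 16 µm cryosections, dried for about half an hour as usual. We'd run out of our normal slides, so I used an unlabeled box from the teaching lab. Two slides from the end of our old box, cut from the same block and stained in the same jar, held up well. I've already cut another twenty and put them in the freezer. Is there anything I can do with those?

Yes, they may well be salvageable. The teaching lab slides are almost certainly plain, uncoated glass, since sections from the same block survived the same jar on your old slides. You can't coat underneath a mounted section, but you can improve its grip.

Try this on two of the least valuable slides first:

- Let them reach room temperature in a closed box, so condensation doesn't form on the tissue. Then dry them for one to two hours at 37°C, or overnight at room temperature.
- Post-fix them flat in 4% PFA for 10 minutes before any PBS wash.
- Draw a hydrophobic barrier and do every step horizontally. Add solutions beside the tissue and draw them off from a corner, with no jars or shaking.
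- Keep Triton to about 0.1%, leave it out of the washes and skip heat retrieval if your antibody allows.
- Lower the coverslip slowly onto plenty of mountant, without sliding it.

If they still lift, try another pair baked at 50 to 55°C for 30 minutes. Include a section on a proper slide if you can, to check that the extra heat and fixation haven't weakened your signal.

Judge success by the ventricular lining in DAPI, ideally imaging before and after staining. Quantify cells within the wall only in sections with continuous lining and no loose debris, and leave yesterday's damaged ones out.

Macrophages on the ventricular surface have no tissue around them and can detach from cryosections even with good slides and intact lining. If you need those too, embed an unfrozen, fixed brain in agarose, cut 500 µm vibratome slices, and cover each with more agarose before staining to hold the cells in place. Retention is less certain at E14.5 than a day earlier, so check for bare patches and clumps.

If both trials fail, keep the rest for antibody titration and cut fresh sections from the remaining block or a littermate. Borrow or order charged slides such as Superfrost Plus, or coat clean glass with poly-L-lysine or chrome alum gelatin if you can't wait. Whichever you use, keep the slide type and treatment the same across the groups you're comparing.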